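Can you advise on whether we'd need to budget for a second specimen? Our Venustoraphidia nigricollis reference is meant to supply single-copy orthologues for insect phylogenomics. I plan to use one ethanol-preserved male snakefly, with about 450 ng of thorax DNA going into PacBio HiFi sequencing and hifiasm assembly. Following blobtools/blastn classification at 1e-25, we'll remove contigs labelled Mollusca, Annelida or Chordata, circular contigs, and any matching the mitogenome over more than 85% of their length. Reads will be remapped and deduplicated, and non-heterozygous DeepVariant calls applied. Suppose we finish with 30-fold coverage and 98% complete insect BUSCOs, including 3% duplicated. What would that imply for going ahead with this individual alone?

Let's follow a stretch of thorax DNA. As ethanol soaks in, nucleases briefly remain active, and storage and extraction add further breaks. With only 450 ng, our fragment may also be amplified before sequencing. Could it be lost along the way? It could, but serious damage or dropout would leave many genes fragmented or missing. With 30-fold final coverage and 98% complete BUSCOs, we can see that nearly all conserved genes arrived intact.

Next our fragment meets its other allele in the assembler. If they are kept separately, a single-copy gene looks duplicated. At 3% duplication, that affects few loci, and we can exclude them. An X-linked fragment in this male gets roughly 15-fold coverage, normally enough for HiFi.

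Finally, it faces the contaminant filter, where a real snakefly contig could get a mollusc or chordate label because close relatives are poorly represented. But only 2% of BUSCOs are incomplete or absent after filtering, so any such loss is too small to matter for our purpose.

Those results would give us about 95% of the insect BUSCO set as complete, single-copy genes, which is ample for phylogenomics. We can go ahead with this male alone, without budgeting for a second specimen.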